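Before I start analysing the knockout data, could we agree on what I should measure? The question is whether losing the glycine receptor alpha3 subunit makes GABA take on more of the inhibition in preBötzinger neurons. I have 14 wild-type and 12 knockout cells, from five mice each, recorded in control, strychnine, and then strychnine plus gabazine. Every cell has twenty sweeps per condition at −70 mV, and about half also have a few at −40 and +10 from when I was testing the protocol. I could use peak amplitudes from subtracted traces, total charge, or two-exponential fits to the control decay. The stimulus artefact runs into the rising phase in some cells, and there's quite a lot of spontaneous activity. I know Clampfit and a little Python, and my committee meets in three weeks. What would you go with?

I'd use the GABA fraction of evoked charge at −70 mV, since fractions reduce differences in stimulus strength. The artefact compromises peaks, and decay components don't map reliably onto transmitters.

- In Clampfit, baseline and average each condition's twenty sweeps to dilute spontaneous events.
- Subtract the double-blocker average from both others to remove the artefact.
- Integrate over one fixed window, say 2 to 200 ms, chosen blind to genotype.
- Divide strychnine charge by control charge.
- Compare mouse means, five against five, with Welch's t-test and a confidence interval.

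In some preparations, GABA currents reverse negative to glycine currents, so −70 can hide GABA and mask a genotype difference. Check before your committee by plotting each component against voltage in your three-voltage cells. If the reversals differ, also compare GABA's share of slope conductance, roughly estimated from those plots.

Report absolute charges too, because losing glycine raises the fraction even if GABA is unchanged. Spontaneous IPSC amplitude and frequency in strychnine would help test true compensation.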